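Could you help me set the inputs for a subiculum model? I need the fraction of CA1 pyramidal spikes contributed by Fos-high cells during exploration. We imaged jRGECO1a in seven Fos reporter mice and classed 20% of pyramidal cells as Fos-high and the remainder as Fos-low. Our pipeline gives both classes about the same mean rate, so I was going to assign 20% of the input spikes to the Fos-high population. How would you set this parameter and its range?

Your 20% is probably too low. In slices, Fos-induced CA1 pyramidal cells show smaller calcium transients per spike than non-induced cells, while looking similar in kinetics and intrinsic electrophysiology. A single pipeline is therefore likely to miss more of their spikes. Your equal rates point towards greater firing or a different spike pattern, and either could matter to the model.

There is no established correction to borrow, so put most of your effort into measuring one.

1. Prepare slices from your reporter line with jRGECO1a delivered as before. Image neighbouring induced and non-induced cells during current-clamp recording.
2. Evoke known spike counts, from single spikes to bursts. Compare peak ΔF/F, integrated ΔF/F and decay at each count.
3. Compute g as Fos-high integrated signal per spike divided by Fos-low integrated signal per spike.
4. From the exploration data, compute S, the high-to-low ratio of mean integrated ΔF/F per second. If the calibration is roughly linear, the firing ratio is R = S/g.
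5. Add noise to the calibration traces to match your in vivo recordings, run your pipeline, and compare the fraction of spikes recovered in each class. Thresholding can deepen the undercount, so do not simply divide your existing inferred rates by g.
6. Calculate the spike share as fR/(fR + 1 − f), with f = 0.20. Just to show the arithmetic, S = 1 and g = 0.7 would give about 26%.
7. Resample animals in both datasets to get an interval, and run the model across it. If g depends on spike count, cover that range too.

If you must simulate now, label 20% as a likely underestimate and explore larger shares. The expected direction rests on limited slice evidence from one reporter line and may not carry over to yours. If the model is sensitive to bursting, you will also need in vivo electrophysiology to separate extra spikes from differently timed ones.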